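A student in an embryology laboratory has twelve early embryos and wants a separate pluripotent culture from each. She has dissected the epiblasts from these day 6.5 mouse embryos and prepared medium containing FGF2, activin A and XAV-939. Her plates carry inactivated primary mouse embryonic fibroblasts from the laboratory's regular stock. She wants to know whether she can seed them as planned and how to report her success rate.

**1. When are primary fibroblast feeders a poor choice for a derivation like this?**

They are a poor choice when stage X chicken blastoderm cells are grown in FGF2 with WNT inhibitors. Most of those cells differentiate on primary mouse embryonic fibroblasts (MEFs), whereas the STO fibroblast line supports colonies from most embryos. That work calls for STO, both IWR-1 and XAV-939, and about 4 ng/mL FGF2.

**2. Should this student change her plates?**

No. Her embryos are mouse embryos, and primary MEFs are an established support for mouse epiblast stem cells. A similar medium does not make the chicken feeder preference apply. She should seed as planned and keep the FGF2 dose in her mouse protocol.

**3. How should she continue and report the outcome?**

She should keep each epiblast separate, feed daily, and passage flat, compact colonies as small clumps. Her efficiency is the number of embryos yielding cultures divided by the twelve seeded. She should confirm identity with OCT4, SOX2 and NANOG staining and differentiation into all three germ layers.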